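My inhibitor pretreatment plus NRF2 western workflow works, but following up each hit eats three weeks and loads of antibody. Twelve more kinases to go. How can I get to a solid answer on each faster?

Stop following up hits one at a time. Run all twelve together with a plate-based readout, and save westerns for the survivors.

1. Set up the readout in week one. I'd use qPCR for NQO1, GCLM and HMOX1, which needs no antibody or new cell line. Choose a submaximal inducer dose at about six hours, and check that NRF2 siRNA removes the response.

2. Screen in weeks two and three. Use two structurally unrelated inhibitors per kinase at three doses around their published cellular potency, with your usual pretreatment. Include vehicle, inhibitor-only wells and a parallel viability plate. Direct lysis kits in 96-well format save the RNA preps.

3. Apply a rule chosen beforehand. For example, advance a kinase only if both compounds at least halve induction, dose dependently and without toxicity, in two runs. If only one works, suspect an off-target effect. Before calling a negative, confirm that a known substrate lost phosphorylation.

4. Confirm the survivors together in weeks four to six. Use two siRNAs per kinase for 48 to 72 hours and verify knockdown. Order these as soon as the first screen is in. If drugs and knockdown disagree, consider redundant isoforms.

5. Blot NRF2 only for confirmed hits, in three independent experiments. This separates effects on protein accumulation from effects on its activity.

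An ARE luciferase reporter is cheaper per well and better if your cells transfect easily or you'll keep screening, though some inhibitors affect luciferase itself, so confirm by qPCR. If NRF2 protein must be the endpoint, use 96-well immunofluorescence, provided the signal disappears with siRNA.

To stretch the antibody, cut out the 80 to 130 kDa strip and incubate it in 1 to 2 mL in a sealed pouch. Diluted primary in BSA with 0.02% azide can usually be reused several times if kept at 4 °C.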